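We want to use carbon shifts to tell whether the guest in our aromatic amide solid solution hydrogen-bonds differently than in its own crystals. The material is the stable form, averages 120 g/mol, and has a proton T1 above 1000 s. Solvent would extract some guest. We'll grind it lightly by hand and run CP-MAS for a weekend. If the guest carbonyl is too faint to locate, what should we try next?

Look at how little of that weekend is spent collecting anything. Where a signal has to rebuild slowly before each reading, averaging is very inefficient, and even a tenfold improvement takes a hundred times longer. Your proton magnetization rebuilds so slowly that two days buy about 130 scans. A missing carbonyl could then be mistaken for broadening by disordered hydrogen bonds, when it is simply under the noise.

I'd go after T1, and be less gentle about it. Vigorous dry milling with a little copper(II) chloride can shorten it to around a second in this sort of solid while retaining the crystal form. You don't need a solution or co-crystallization. Spin diffusion probably connects the bulk to the paramagnetic copper, although how much the milling itself contributes isn't known. The potential gain is about thirtyfold in the same time.

Take a diffraction pattern and set some powder aside. Add 1.6 mol% anhydrous CuCl2, which is 2.7 mg for 150 mg of yours, and ball-mill for 30 minutes at 30 Hz. Check that the diffraction peaks haven't moved and that no halo or new phase has appeared. If anything has changed, mill a fresh portion more gently. Since your argument rests on shifts, also compare the host's peak positions and widths with the untreated spectrum. Then measure the new T1 and run overnight, recycling at 1.3 times that figure.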